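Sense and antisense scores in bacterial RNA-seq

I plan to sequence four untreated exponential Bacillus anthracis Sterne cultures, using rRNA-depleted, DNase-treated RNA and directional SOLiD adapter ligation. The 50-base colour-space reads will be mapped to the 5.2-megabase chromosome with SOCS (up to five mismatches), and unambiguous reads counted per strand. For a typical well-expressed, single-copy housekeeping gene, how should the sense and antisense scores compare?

The signal begins as RNA in exponentially growing cells, where a well-expressed housekeeping gene yields abundant sense transcript. Opposite-strand RNA from weak promoters or neighbouring readthrough is usually scarce and short-lived. Extraction and rRNA depletion lose some material, but should not reverse that imbalance. Residual genomic DNA could contribute to both strands equally, although DNase treatment and the preference of the ligation for RNA leave it little route into the library.

Fragmented RNA then receives different adapters at its two ends, fixing its orientation before reverse transcription. Ligation bias makes coverage uneven, but does not exchange strands. Spurious second-strand cDNA, a source of false antisense in some protocols, generally lacks the adapter arrangement needed to be read backwards. Amplification preserves the recorded orientation.

Mapping is the next place a read could go astray, since five mismatches in 50 colours seems permissive. Roughly 5 × 10⁸ sequences lie within that distance of a read, out of about 10³⁰ possibilities. Across about 10⁷ positions on both strands, the chance of a random match is roughly 10⁻¹⁴ or less. Real genomes contain repeats and biased composition, but repeat-derived reads are largely discarded as ambiguous, and a single-copy gene is little affected. Colour space does not erase orientation either: the opposite strand gives the reversed colour string, which matches only in near-palindromic sequence. Reads with too many errors therefore go unmapped, reducing depth. Rivalling the sense score would require tens of percent to switch strands, far beyond what these routes allow.

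The sense score should greatly exceed the antisense score in all four cultures, roughly a hundredfold or more for a typical gene of this kind. Antisense coverage should be near zero or low and patchy, reflecting a little real transcription and library background.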